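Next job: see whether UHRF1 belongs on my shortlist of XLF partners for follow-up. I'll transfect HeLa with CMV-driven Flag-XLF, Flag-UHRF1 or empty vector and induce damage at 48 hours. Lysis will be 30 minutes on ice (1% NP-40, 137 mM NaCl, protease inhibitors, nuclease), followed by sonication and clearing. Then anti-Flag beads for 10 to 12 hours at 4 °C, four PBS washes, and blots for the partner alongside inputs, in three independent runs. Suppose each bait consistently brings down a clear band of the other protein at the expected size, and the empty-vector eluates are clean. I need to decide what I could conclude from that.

If I imagine UHRF1 proving a false lead despite clean controls, I first trace the error back to transfection. Empty vector tests sticking to the beads, but cannot show whether excess bait drives an association that is rare at natural levels. That is possible, yet each pull-down captures an endogenous partner, and the association appears whichever protein carries the tag. A tag artefact is therefore unlikely. Overexpression could exaggerate weak binding, but it would have to create the association almost entirely to undermine a shortlist decision, and nothing here points that way.

The other step I would revisit is lysis, because both proteins associate with chromatin and could travel on the same DNA fragment. Empty vector would miss that too. However, the lysate gets both nuclease and sonication, so provided the enzyme has its required cation, I doubt enough bridging DNA survives to explain clear, reciprocal bands in three runs.

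I would conclude that XLF and UHRF1 specifically and reproducibly co-immunoprecipitate from damaged HeLa cells when either is overexpressed, and I would put UHRF1 on the shortlist. The result supports membership of a shared complex, while leaving open whether binding is direct or depends on damage. My first follow-up would be an endogenous co-immunoprecipitation with and without damage.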